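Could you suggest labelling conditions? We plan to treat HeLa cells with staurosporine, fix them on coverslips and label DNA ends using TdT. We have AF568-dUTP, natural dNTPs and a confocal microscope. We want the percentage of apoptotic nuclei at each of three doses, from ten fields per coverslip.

Mixing labelled and unlabelled substrates sets up a contest for the same positions, and whatever the wrong one wins can go undetected. In peptide database searches, similarly, false candidates can claim spectra that belong to true sequences.

With TdT, natural nucleotides probably outrun the bulky dye and leave some tails dark. People counting single breaks therefore use excess dye nucleotide for about 12 hours.

That loss changes a score only when individual ends matter. You are scoring apoptotic nuclei, which contain so many ends that partial labelling is ample. Use ordinary TUNEL conditions, with dye-dUTP and excess natural dNTPs for one hour at 37 °C. Wash, counterstain, and divide positive nuclei by total nuclei at each dose.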